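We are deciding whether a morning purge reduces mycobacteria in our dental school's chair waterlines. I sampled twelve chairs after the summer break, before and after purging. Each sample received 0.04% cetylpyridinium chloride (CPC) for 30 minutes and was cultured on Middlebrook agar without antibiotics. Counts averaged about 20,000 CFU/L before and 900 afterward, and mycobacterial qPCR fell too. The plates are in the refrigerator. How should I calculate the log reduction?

Identify a representative set of colonies from each sample before calculating any reduction. Idle dental lines often carry so many bacteria that CPC leaves plenty alive to grow on antibiotic-free agar. Mycobacteria could be under a tenth of the colonies before purging and a much larger share afterward, which would exaggerate the benefit. Falling qPCR results cannot settle this, because purging can remove both groups.

1. Choose plates with 1 to 300 colonies and randomly pick at least 10%. Pick more where mycobacteria prove rare, since finding none in n picks still allows a share of about 3/n.
2. Subculture the picks and run MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control.
3. Record mycobacteria, other organisms, unidentified isolates and failed subcultures separately. Examine the unidentified isolates by acid-fast staining or sequencing.
4. Calculate adjusted CFU/L = presumptive CFU/L × (mycobacterial isolates ÷ isolates analyzed). Every chair needs its own fraction at each stage.
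5. For each chair, take log10(adjusted count before ÷ adjusted count after). Where no mycobacteria were identified, work with an upper limit instead of zero.
6. After another idle period, repeat the paired sampling with heterotrophic plate counts and disinfectant residuals. Thousands of heterotrophic CFU/mL warn of poor selectivity. That is only a rough guide from tap water, so compare it with your own identifications.
7. Plate suspect samples at several volumes, adding an antibiotic-containing medium in parallel and checking its recovery with a control strain.
8. Report both counts, the number of isolates analyzed and the qPCR results.

If an adjusted count is low while qPCR is high, flag that culture and its log reduction as compromised. Competitors can hide mycobacteria and CPC kills some, while qPCR includes dead cells, so neither result gives the true viable number.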